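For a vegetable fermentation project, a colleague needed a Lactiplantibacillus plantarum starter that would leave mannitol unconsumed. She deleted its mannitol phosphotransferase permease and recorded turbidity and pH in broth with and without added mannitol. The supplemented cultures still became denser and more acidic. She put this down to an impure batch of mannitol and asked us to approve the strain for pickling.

Curves like these can arise when another transporter admits mannitol and the surviving enzymes ferment it. Approval should wait while she checks whether mannitol disappears from the medium. If it does, she should delete mtlD, encoding mannitol-1-phosphate dehydrogenase, provided the genome offers no substitute. That blocks breakdown whichever phosphotransferase system brings the mannitol in. This reasoning is borrowed from E. coli, so she should confirm that mannitol persists for three days. Separately, she should compare the new mutant's growth with and without mannitol, because an enzyme block could leave her starter inhibited by it.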